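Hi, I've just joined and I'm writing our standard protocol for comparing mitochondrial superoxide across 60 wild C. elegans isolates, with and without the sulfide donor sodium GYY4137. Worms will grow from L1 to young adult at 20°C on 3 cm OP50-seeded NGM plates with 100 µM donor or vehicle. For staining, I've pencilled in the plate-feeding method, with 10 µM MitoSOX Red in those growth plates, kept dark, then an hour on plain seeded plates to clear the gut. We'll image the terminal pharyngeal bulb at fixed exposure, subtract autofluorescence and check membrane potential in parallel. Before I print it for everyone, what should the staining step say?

We want red signal in the bulb to reflect dye oxidised inside mitochondria, so we should ask what else could put it there. The clearing hour deals with most dye in the gut lumen, and subtraction handles differences in autofluorescence. MitoSOX accumulation depends on membrane potential, which sulfide can shift, but we already have that measurement alongside. Feeding is also a reasonable way to reach the pharynx. Isolates will pump at different rates, though comparing each with its own vehicle control removes much of that from the donor response.

The harder part is what happens in the growth plate. From L1 to young adult, the dye would spend about two days in air with live OP50 and, in one arm only, a compound steadily releasing sulfide. Darkness prevents photo-oxidation, but does nothing about autoxidation or bacterial metabolism. Sulfide and its oxidation products could change how much dye survives or turns fluorescent before it is eaten, and oxidised dye is still a cation that can enter mitochondria. We don't know the size of that effect, but it would follow treatment across all 60 isolates, and neither unstained worms nor the potential check would reveal it.

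We would also be raising larvae on a mitochondria-targeted cation, with slower isolates exposed for longer. Staining adults separately solves that and keeps the dye away from the donor in the agar. The cost is that the donor's effect may fade after removal, which argues for a few hours of feeding rather than overnight.

Let's print: "Grow worms with donor or vehicle, without dye. Wash young adults in M9, feed for two hours at 20°C in darkness on freshly prepared, donor-free seeded plates containing 10 µM MitoSOX Red, clear for one hour on plain seeded plates and image immediately." Donor interference is an unproven risk, but I'm fairly confident this gives us the more interpretable comparison.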